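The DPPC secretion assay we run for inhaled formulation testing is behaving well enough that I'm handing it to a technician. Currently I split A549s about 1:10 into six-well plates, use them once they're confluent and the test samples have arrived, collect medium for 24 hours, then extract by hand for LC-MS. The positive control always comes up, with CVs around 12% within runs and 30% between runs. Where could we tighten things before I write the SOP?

I'd tighten culture age first. Splitting by ratio and waiting for samples means cells spend varying times at confluence, and A549 PC secretion per milligram of protein tends to peak about a week after sparse seeding, then fall as the culture ages and crowds. That is my best bet for the gap between 12% and 30%.

Seed a counted number, say 30,000 per well, feed on fixed days, and collect on a fixed day, such as day seven. Denser seeding probably brings the decline forward, so compare days four, seven and ten in your medium before fixing the day. Plate only once samples are in hand, or seed weekly if they are unstable. Specify a window of about ten passages from one frozen bank, one serum lot, and a fixed collection volume. Serum contains DPPC, as do some inhaled formulations, so include cell-free blanks of both.

Spin the collected medium at 300 g for five minutes to remove cells, and add deuterated DPPC before extraction if you don't already. Freeze aliquots of pooled conditioned medium and extract two with every batch. If those vary as much as your controls, the problem lies in extraction or LC-MS.

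Report DPPC per milligram of cell protein and relative to the same plate's vehicle control, with an LDH check so that membrane damage isn't scored as secretion. Have the technician do three runs alongside you, and use those to set provisional acceptance limits, including a numerical range for the positive control.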